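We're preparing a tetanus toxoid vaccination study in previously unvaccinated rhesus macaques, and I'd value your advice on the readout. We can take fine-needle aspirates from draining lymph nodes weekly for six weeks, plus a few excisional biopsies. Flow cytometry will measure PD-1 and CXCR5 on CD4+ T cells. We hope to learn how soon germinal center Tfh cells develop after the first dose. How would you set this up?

I would pair that staining with Bcl6 intensity and independent evidence of germinal centers (GCs). In mouse influenza, the PD-1^hi CXCR5^hi gate fills ahead of GCs with cells expressing much less Bcl6 than its later occupants, which makes onset look too early. Results are mixed across labs and the effect isn't established in macaques, so test it in your animals.

Count GC B cells in every aspirate, and use the biopsies for histology shortly before the expected GC onset and near the peak. Gate non-naive CD4+ cells, antigen-specific where possible, as CXCR5-negative, intermediate or high, without changing boundaries or settings between visits.

Record antibody-stained Bcl6 as mean fluorescence intensity, including in naive cells. Divide the high gate's excess over naive by the intermediate gate's excess over naive. Roughly 1 signifies intermediate expression. There's no validated cutoff, so keep the raw values beside it.

If high-gate cells arrive only with GCs, surface gating will do. If they come earlier with Bcl6 already at its peak, date onset by GC B cells and histology. If they come with intermediate Bcl6, report the first week with both increased Bcl6 and GCs.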